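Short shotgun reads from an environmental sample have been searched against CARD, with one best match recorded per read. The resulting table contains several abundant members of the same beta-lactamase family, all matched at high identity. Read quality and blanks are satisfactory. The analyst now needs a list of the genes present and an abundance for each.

**Likely problem.** Several rows may represent one gene, because CARD can give partial copies their own names. In v3.1.4, OXA-33 and OXA-140 both lie wholly within OXA-4. Even a perfect read match cannot identify an allele unless it spans a distinguishing position.

**First check.** Align the listed references against their whole family in your release, and compare lengths. Merge contained entries into the longer allele, however few hits it received. Retain all candidates if several contain them. Do not substitute the family's commonest member.

**Confirmation.** Search again, keeping ties, and calculate the share of ambiguous reads. Assemble the sample and compare predicted genes with complete references, inspecting reference coverage and second-best hits. Map reads back at the nucleotide level to check coverage and distinguishing bases. Leave variants with independently supported differences unmerged.

**Corrected result.** Count reads once and use (gene reads / full gene length) / (16S reads / 16S length). Without assembly, qualify the name, as in "OXA-1 family, probably OXA-4, detected through partial entries OXA-33 and OXA-140."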